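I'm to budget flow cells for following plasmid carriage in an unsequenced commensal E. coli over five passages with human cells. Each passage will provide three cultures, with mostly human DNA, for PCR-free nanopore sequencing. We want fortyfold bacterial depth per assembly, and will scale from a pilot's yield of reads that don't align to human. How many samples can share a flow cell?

The budget rests on a leftover quantity, and leftovers include things besides the target, especially a rare one. I'm reminded of a probe for the lipid phosphatidylserine, whose unexplained background on yeast vesicles suggests plenty when almost none is exposed. My background would be unaligned human repeats. I'd overestimate depth, pool too many samples, and risk fragmented assemblies with invented plasmids.

I can't count reads as bacterial just because they miss the host. I'll basecall the pilot for Dam 6-methyladenine, which mammals lack and which needs no bacterial reference. To start, I'll keep non-host reads with at least three confidently called sites, half or more methylated. Assuming five megabases per genome, I'll allow one sample per 200 megabases of selected yield, and apply that selection before every assembly.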